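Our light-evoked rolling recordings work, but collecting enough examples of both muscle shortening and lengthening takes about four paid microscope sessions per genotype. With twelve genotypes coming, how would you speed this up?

Count shortening and lengthening views separately. Larvae roll toward nociceptive input, so activating nociceptors through the objective mostly shows shortening, probably because nearer neurons get more light. If lengthening is your bottleneck, pilot opposite-side stimulation (unproven, and keep imaging light low) or drive Goro command neurons, which can give both views.

If you're paying mostly for mounting and waiting, prescreen larvae for expression and rolling on a dissecting scope, rest them, and load spare chambers while recording.

1. Use a water-filled agarose channel that permits rolling but keeps the larva in view.
2. Automate three to five trials per animal, starting with five seconds of light and two minutes of rest. Image another larva during rests.
3. Frame several segments, expecting only one phase per roll in a single plane.
4. Subsample existing data to set a stopping point for each phase, counting larvae as replicates.

If you only need muscle length, try a fluorescence stereoscope with a fast camera. Otherwise, screen all twelve genotypes behaviorally and prioritize the informative ones for paid sessions, with controls each day.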